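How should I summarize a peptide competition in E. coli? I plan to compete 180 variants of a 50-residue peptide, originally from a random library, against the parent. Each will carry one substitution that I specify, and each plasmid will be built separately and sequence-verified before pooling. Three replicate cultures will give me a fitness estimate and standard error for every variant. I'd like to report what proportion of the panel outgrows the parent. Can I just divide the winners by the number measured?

Yes, count each variant once.

That calculation goes wrong in a different setting, where sequences from a random library are assumed to be unrelated draws. Such an E. coli library can contain families of near-identical sequences that pass read filters and turn up in every replicate, with the largest making up about a fifth of those retained. If relatives have similar fitness, one original draw gets many votes. There you would cluster first and count families.

Your variants will be deliberately designed and individually verified. Their resemblance is the purpose of the experiment, and each tests a separate substitution. Since any two differ at no more than two positions, clustering would merge the whole panel and erase the differences you want to measure.

Here is how to proceed.

1. Match reads to your verified list, including the parent, and set aside reads that match nothing on it.
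2. Apply a minimum starting read count chosen in advance. Record how many of the 180 variants meet it, and call that number n.
3. In each culture, calculate the change in the natural log of the ratio of variant reads to parent reads, and divide by the number of generations. This gives fitness relative to the parent.
4. Average the three values for each variant. Their standard deviation divided by √3 is the standard error.
5. Test each mean against zero, control the false discovery rate across the panel, and count the significantly positive variants as k.
6. Calculate k/n. It describes this particular set of substitutions in this parent, and needs no sampling interval because you chose the panel yourself.

Report k out of n as the proportion that detectably outgrows the parent, and list every variant separately with its own fitness and confidence interval.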